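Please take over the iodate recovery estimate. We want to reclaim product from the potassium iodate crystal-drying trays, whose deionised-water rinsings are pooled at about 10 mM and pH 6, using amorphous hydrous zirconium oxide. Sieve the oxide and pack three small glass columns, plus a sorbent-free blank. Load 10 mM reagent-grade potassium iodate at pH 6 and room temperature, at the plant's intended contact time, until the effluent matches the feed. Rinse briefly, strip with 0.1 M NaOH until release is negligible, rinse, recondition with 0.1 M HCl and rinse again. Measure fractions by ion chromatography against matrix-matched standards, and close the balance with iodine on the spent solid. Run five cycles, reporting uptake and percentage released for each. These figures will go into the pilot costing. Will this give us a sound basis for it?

My first question is whether the iodate entering these columns represents what the plant will supply. Competing phosphate or sulfate could make a reagent solution flatter the sorbent badly. Here, however, the stream is deionised water that has rinsed finished crystals from drying trays, so it should be essentially potassium iodate already. With concentration, pH and contact time matched, the substitute feed is reasonable.

During loading, iodate can bind, pass through or sit in the pore liquid. Counting that liquid as bound would inflate uptake, but the rinse displaces it, and the blank reveals apparatus hold-up and losses. Any weakly held iodate removed by rinsing appears in the measured fractions. Loading until effluent matches feed gives saturation uptake, which is a legitimate costing input under that name, and the same fractions show when breakthrough begins.

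Hydroxide should then release iodate by displacing it and making the surface negative. Some could remain trapped, but analysing the spent solid tests that directly. I also wonder whether the acid step could turn residual iodate into volatile iodine. That would need a reductant, and this clean feed supplies essentially no iodide or organic matter. Chloride at 0.1 M and room temperature is a poor reductant for iodate, most of which has already been stripped. A substantial loss would also leave a gap in the balance.

The amorphous oxide could age, shed fines or dissolve slightly during acid and alkali cycling. Five separately reported cycles should expose early deterioration, although they cannot establish service life. Hydroxide and chloride could disturb the chromatography, which the matrix-matched standards address. Finally, the recovered iodate emerges in alkaline sodium solution, so working it up is a downstream cost that does not invalidate these measurements.

I would go ahead as planned. I am fairly confident that the risk of misleading uptake or release figures is low, and that they will support a pilot costing.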